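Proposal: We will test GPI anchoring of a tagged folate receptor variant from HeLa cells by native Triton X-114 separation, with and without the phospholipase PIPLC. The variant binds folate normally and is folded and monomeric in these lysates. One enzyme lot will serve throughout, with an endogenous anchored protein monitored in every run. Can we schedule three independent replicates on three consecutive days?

Review: Enzyme activity could drift between days, but the endogenous control would reveal that.

I also considered that the assay relies on a single site being accessible in an altered protein. Such assays read low when something covers the site. Aggregating variants can linger in the aqueous phase and seem unanchored, probably because they enclose their lipid. They call for 3 M guanidine before separation, and its removal before digestion.

That problem needs aggregates, however, and this receptor is a folded monomer in the very lysate being tested. The native assay is appropriate and the schedule can stand. Each day, separate at 37°C, incubate the detergent phase with and without enzyme, separate again, and score anchoring by enzyme-dependent loss from the detergent.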